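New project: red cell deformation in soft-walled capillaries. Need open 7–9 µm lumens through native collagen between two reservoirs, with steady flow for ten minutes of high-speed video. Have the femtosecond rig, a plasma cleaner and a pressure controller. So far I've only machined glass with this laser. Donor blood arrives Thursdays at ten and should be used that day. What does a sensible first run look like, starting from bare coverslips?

I'd make the chips on Tuesday morning, cut and bead-test on Wednesday, and keep Thursday for blood. Plasma bond PDMS to coverslips, with two reservoirs flanking a gel compartment about 300 µm across. Treat with 2% aminosilane, then 0.5% glutaraldehyde, rinsing thoroughly after each, so flow can't lift the gel. Inject neutralized collagen at 4 to 6 mg/mL, gel for an hour at 37°C and keep it under PBS. Make six. Give them about 24 hours before cutting, since lumens in freshly set collagen can close as the laser's bubbles collapse, probably because the gel is still too weak.

Your glass settings will probably be too fierce. With a water objective, work 30 to 50 µm above the coverslip and raise the energy from a few nanojoules until cavitation opens a lumen. Cut at 1 µm lateral and 2 µm axial spacing, overshooting into both reservoirs. Let the bubbles clear, which can take two hours. Then confirm that 1 µm beads pass, and measure the lumens in cross-section, since they tend to come out tall. If they collapse even in day-old gel, use denser collagen.

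On Thursday, block with 1% BSA for 30 minutes. Wash the cells three times, discarding the buffy coat because one leukocyte can plug a lumen, and resuspend at 1% hematocrit in PBS with BSA and glucose.

Start near 1 mbar, which should give roughly 0.7 mm/s. If your controller is unsteady there, use a 10 mm liquid head. Record at 1,000 frames per second with exposures under 200 µs, cropping tightly so ten minutes fits in storage.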